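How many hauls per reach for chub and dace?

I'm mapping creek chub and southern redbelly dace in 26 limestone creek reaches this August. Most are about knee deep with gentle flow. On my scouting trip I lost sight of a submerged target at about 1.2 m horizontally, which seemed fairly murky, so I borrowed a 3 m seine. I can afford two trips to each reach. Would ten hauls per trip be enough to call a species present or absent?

Best answer: I would borrow a mask and snorkel. These fishes swim in the open, and you can often expect two to three times the detections that seine would give you, possibly because they dodge nets while staying in view.

Your 1.2 m is enough. Cloudier water makes both methods worse, and snorkeling tends to stay ahead down to about 1 m. Knee-deep water also suits you, since snorkel detection improves up to roughly 0.4 m while seining gains nothing.

Mark off 100 to 200 m and work upstream in good light at around 2 m per minute, with a partner in a second lane where the creek is wide. Search all wadeable habitat, scanning on foot wherever your mask won't submerge. On both trips, write down visibility, depth, velocity and temperature for use as detection covariates in an occupancy model.

Before calling anything absent, calculate (1 − p)² from your estimated per-visit detection p. If p were 0.3, you would overlook about half the occupied reaches. Save the seine for days below 1 m visibility or fish you cannot identify underwater.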